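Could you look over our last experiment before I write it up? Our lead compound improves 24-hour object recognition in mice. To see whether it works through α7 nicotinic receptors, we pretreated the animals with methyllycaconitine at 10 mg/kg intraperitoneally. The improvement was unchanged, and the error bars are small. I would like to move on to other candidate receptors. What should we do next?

Keep α7 on your list. Methyllycaconitine enters the brain poorly, and your dose may leave over four-fifths of the receptors free, so even a precise negative result is inconclusive. Repeat with a blocker chosen by measured brain occupancy, such as NS-6740, which can nearly saturate α7 at 10 mg/kg subcutaneously. Findings differ between laboratories, so check both blockers by forebrain radioligand binding in separately dosed mice. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Then challenge a low effective dose of your lead, including blocker-only and known-agonist controls.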